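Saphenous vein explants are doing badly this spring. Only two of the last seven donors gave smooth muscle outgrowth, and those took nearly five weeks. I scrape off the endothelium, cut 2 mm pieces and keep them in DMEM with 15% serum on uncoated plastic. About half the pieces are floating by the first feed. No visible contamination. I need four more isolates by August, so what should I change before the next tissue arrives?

Poor attachment is the likeliest problem, since floating pieces won't grow out. Coat dishes with collagen or 0.1% gelatin, strip the adventitia, and place blotted, cleanly cut 1 mm pieces lumen side down. Leave them barely moist in the incubator for two hours, or hold them under a sterile coverslip. Add just enough medium to cover, with 20% serum, and don't move them for five to seven days. Expect outgrowth in two to three weeks.

If attached pieces also stall, suspect the serum lot, then the tissue. Split the next vein between two lots, ask for undistended, undyed segments, and plate the same day.

With August in mind, digest part of each vein in 1 mg/ml collagenase plus 0.25 mg/ml elastase for two to three hours at 37°C, and plate densely.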